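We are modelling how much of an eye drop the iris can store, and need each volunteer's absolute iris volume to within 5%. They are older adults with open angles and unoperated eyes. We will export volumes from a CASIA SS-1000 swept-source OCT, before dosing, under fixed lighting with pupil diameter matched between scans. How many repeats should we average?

Pupil movement would be the usual concern, but your matched diameters deal with that. What remains is that every repeat passes through the same boundary-finding program. If it overlooks indistinct tissue once, it tends to overlook it each time, and the mean settles on the wrong value.

Your indistinct tissue is the iris root and pupil margin, probably owing to pigment shadowing and poor contrast with the lens. Your model would give the iris too little storage capacity.

No number of repeats will fix this. Even on clear scans, automatic outlines miss about 3-3.5 µL of iris, or 7-10%, although they inflate the anterior chamber by only about 1%. Adding a standard offset won't secure 5% for individuals, whose corrections span roughly 1-5 µL in wide angles and 0-8 µL in narrow ones. Instead, extend the outline on every slice to the ciliary body junction, pupil margin and back of the pigment epithelium, get a second reader's check, and recompute. Then choose the number of repeats from the scatter between corrected scans.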